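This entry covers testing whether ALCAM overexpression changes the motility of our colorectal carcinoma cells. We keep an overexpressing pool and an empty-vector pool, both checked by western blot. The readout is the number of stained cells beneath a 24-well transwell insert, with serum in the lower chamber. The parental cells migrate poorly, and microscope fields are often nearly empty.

Most people would first add cells and extend the incubation. However, ALCAM mediates cell-cell adhesion, and crowded cells can tether one another above the filter, making a gain in motility look like a loss.

1. Seed 2 × 10⁴ cells per insert, even for this slow line. Covering only about a tenth of the membrane limits contact.
2. Seed parallel inserts with 2 × 10⁵. Evidence for reversal is narrow, and these show whether crowding matters here.
3. Pilot both pools at 4, 8 and 16 hours, staying below the doubling time. The control alone cannot reveal ALCAM-dependent clumping.
4. Examine the tops before swabbing, which removes the evidence. Adopt the earliest countable time at which both sparse pools remain mostly single.
5. If counts are low, score entire membranes and add inserts first, because extra cells or hours encourage aggregation.
6. Divide ALCAM counts by vector counts at each density, matching times to isolate crowding. If the ratios differ, report them separately and use the sparse one for individual motility.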